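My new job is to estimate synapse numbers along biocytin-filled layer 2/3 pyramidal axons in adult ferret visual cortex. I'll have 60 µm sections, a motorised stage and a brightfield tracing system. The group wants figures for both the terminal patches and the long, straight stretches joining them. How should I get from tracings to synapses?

Brightfield will give me contours without contents, and a contour admits impostors. Pollen counters overstate viability this way, scoring stained blobs, probably leaked cytoplasm, as living grains. My equivalent would be beads holding mitochondria but no vesicles, which would exaggerate output between patches.

In cat V1, only about half the swellings on linking stretches form synapses, so the conversions are 0.55 there and about 1 in clusters. For ferret and biocytin, that's grounds for suspicion only. I'll count the compartments separately, then sample swellings of every counted size from both, in several cells, for serial electron microscopy. I'll look for vesicles and a postsynaptic density, keep the negatives in the denominator, and multiply each count by its own synaptic fraction.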